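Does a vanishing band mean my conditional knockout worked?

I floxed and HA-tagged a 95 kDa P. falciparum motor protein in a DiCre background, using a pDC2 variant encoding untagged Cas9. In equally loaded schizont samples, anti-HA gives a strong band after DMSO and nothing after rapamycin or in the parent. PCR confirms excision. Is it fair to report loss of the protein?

Anti-HA picks up leftover Cas9 only when the nuclease itself carries HA. In such lines, it can appear around 168 kDa, with a suspected fragment around 95 kDa, and you would need a Cas9-expressing control lacking your tagged target.

Your Cas9 is untagged, so the parent is a sufficient negative control. The band has the expected size, depends on editing and goes away upon excision. Yes, report that the motor protein falls below detection after rapamycin, and show the loading control and excision PCR alongside.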